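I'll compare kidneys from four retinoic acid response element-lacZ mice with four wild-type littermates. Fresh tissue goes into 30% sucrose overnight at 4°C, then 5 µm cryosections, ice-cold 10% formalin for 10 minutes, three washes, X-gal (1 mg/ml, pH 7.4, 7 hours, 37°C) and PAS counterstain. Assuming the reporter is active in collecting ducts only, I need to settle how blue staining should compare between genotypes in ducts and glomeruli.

Your signal starts as bacterial β-galactosidase inside collecting duct cells. It should survive a cold night in sucrose and freezing, although unfixed tissue may lose some morphological detail. Because the enzyme is soluble, some could escape when the sections thaw or first meet liquid. To mislabel glomeruli, though, a substantial amount would have to travel there and be retained. It is a very large tetramer, and your first bath is fixative, so I would expect at most some weakening or blurring around ducts, with escaped enzyme mostly washed away.

Fixation is the next place you could lose it. Formalin does inactivate β-galactosidase with prolonged or warm exposure, and it reaches all of a 5 µm section quickly. However, it would have to remove nearly all activity to turn positive ducts negative. Ten ice-cold minutes followed by three washes should leave plenty for a seven-hour incubation, though the weakest cells might be missed.

At the staining step, the kidney's own lysosomal β-galactosidase could also cleave X-gal, particularly in proximal tubules. That enzyme works best near pH 4, so at pH 7.4 it should contribute little, and your wild-type littermates will show any residue. With the usual ferricyanide and ferrocyanide in the solution, the cleaved substrate rapidly becomes an insoluble blue precipitate close to the enzyme. This survives PAS, whose magenta outlines basement membranes and brush borders and helps you identify the structures.

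You should therefore see blue collecting ducts in the reporter mice and essentially none in wild-type ducts, while glomeruli should be negative for blue and PAS-positive in both genotypes. Intensity may vary between duct cells and between animals, but the genotype difference should be confined to the ducts. Any faint proximal tubular colour shared by both groups is background, and the protocol is suitable as planned.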